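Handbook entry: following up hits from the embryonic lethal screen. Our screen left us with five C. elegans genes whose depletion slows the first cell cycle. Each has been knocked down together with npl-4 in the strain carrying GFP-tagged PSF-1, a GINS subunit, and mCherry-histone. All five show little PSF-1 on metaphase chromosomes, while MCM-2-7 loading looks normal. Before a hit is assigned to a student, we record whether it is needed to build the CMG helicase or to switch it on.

1. Leave the metaphase results unclassified. Losing an activator such as SLD-2 also leaves little mitotic CMG, even with normal licensing.
2. Repeat each depletion without npl-4 RNAi. Set thresholds from untreated embryos, cdc-45 RNAi (failed assembly) and the mcm-10 deletion (delayed activation).
3. Film the female pronucleus, beside the polar body, from the end of meiosis II through decondensation. This timing matters most, and pronuclear migration is too late. DNA unwinding drives decondensation, so either defect keeps chromosomes compact and makes bound protein visible.
4. Time decondensation and compare chromosomal PSF-1 with the nucleoplasm, because this separates the defects. A delay without chromosomal PSF-1 indicates failed assembly, provided licensing and nuclear PSF-1 are normal. A delay with persistent PSF-1 suggests failed activation.
5. Support activation calls by confirming chromosomal CDC-45, since CMG needs both components. A strong block should also leave RPA foci scarce, unlike forks stalled by rnr-1 RNAi.
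6. If timing is normal, verify depletion and retest in mcm-10 deletion worms, because residual protein or redundancy can conceal a role.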